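When you subsample time points to compare the topology of recorded and simulated neural activity, the selection rule can decide which looks better, even if you apply it to both. Random sampling is not neutral. In rat grid cells during open-field foraging, taking random time points instead of the most active population vectors drastically weakens the torus. Poisson simulations without oscillations do the opposite, giving a clearer torus with random points. With one rule, you risk missing a recorded torus or dismissing a model that produces one. Be alert whenever you discard time points before persistent homology, especially when comparing recordings with model cells that lack oscillations.

In simulations, shared oscillations determine which rule wins. Adding them at the same mean firing rate makes the most active vectors the better choice, and simply raising rates does not. In recordings, a possible explanation is that high activity marks oscillation peaks, where patterns are more regular, while in plain Poisson cells it marks chance excess spikes. Alternatively, any shared change in gain, rhythmic or not, could make those moments clearer.

Check by running one recording and one matched non-oscillating simulation under both rules, using the 15,000 most active vectors and a few equally sized random draws. Process them identically and score the H1 and H2 barcodes separately against an ideal torus, which needs both to match well. See whether the ranking or the torus verdict changes beyond the spread across draws.

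If it does, the first thing to try is running every dataset under both rules as your main analysis, with about 20 draws and simulation runs. Using both exposes the reversal, although neither rule is known to be the more accurate.

Include an oscillating simulation, which responds to selection as the recordings do and, with the most active vectors, matches them better than plain Poisson cells do. Multiply all rates by one shared, rectified sum of cosines, scaled to preserve mean rate. A working recipe uses 200 frequencies spaced logarithmically from 1 to 50 Hz, with amplitude 0.25/√f, raised to 0.5/√f at 4 Hz and 0.8/√f at 8 Hz.

Choosing the most active vectors does not guarantee a clear recorded torus. Scores fall with fewer cells, and some modules score poorly when cells also tuned to head direction are included.

The reversal is known for a pipeline that reduces the data to six principal components and 1,200 points. For other pipelines, sleep, mazes or other cell types, run the check before trusting either rule. If your conclusion holds under both, keep one and note the check. If it changes, report both, and do not declare a torus absent from one rule alone.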